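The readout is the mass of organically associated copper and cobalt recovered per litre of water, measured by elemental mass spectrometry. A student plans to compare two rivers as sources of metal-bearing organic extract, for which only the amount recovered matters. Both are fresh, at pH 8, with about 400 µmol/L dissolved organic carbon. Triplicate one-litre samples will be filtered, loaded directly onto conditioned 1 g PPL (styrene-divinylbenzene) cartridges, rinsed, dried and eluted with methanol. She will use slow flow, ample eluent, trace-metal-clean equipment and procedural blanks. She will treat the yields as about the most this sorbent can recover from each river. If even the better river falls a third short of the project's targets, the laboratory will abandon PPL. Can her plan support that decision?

Her plan covers most of the ways to lose material. A litre contains about 4.8 mg of organic carbon, roughly half a percent of the sorbent mass, so overloading is unlikely. Slow flow and ample methanol address contact time and elution, while clean equipment and blanks address contamination. Filtering removes particle-bound metal, which is not what the cartridge is meant to recover.

Loading directly, however, means loading at pH 8. That preserves the natural metal complexes, but it also determines what sticks. PPL retains compounds mainly through hydrophobic interactions, and at pH 8 the carboxyl groups of river humic substances are charged. Much of that material, which is an important carrier of copper and can also carry cobalt, is likely to pass through. Acidification neutralises those groups and could plausibly double carbon retention or more.

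More carbon need not mean more metal, because acid also displaces metals from their ligands. At pH 2, much of the copper could be released, although inert cobalt complexes may survive. At an intermediate pH, retention may improve while strong complexes remain intact. The best setting could therefore differ between metals and between rivers, and nothing in her plan establishes that it is pH 8.

Could the difference change your decision? A yield one third below target needs a 50% increase to reach it, which is within the plausible effect of loading pH. Since only the amount recovered matters, she also has no need to keep the original mixture of complexes unchanged.

Her plan can therefore compare the rivers at their natural pH, but it cannot justify abandoning PPL. Have her load split samples from both rivers at pH 8 and at about 6, 4 and 2, with matching acid blanks, and judge the sorbent on the best copper and cobalt yields.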